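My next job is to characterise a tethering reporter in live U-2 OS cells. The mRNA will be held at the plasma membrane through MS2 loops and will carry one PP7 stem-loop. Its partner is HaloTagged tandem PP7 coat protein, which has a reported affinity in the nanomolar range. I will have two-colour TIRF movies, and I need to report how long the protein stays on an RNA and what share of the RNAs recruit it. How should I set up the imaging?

The natural first try is a slow time-lapse, looking for spots that stay together. But this protein stays on a single loop for only about 3.6 s, despite its affinity, so widely spaced frames would miss most visits. I need two acquisitions.

For dwell, I'll label sparsely, with about 1 nM JFX-646 ligand, and take 100 ms exposures. If typical visits don't span several frames in a pilot, I'll shorten the interval. Then I'll segment the traces and analyse on-times.

Before calling a disappearance dissociation, I'll confirm that the RNA remains visible, vary laser power eightfold and test a loop about tenfold weaker. Steady dwell across powers, with shorter dwell on the weaker loop, gives approximate residence time. If dwell falls with power, I'll dim the light and report a lower bound.

For recruitment, I'll use 100 nM ligand and image every 2 s for 5 min. One colocalisation of at least 8 s makes an mRNA positive, and a no-loop control should score near zero. That filter would discard about nine visits in ten, so I'm keeping it out of the dwell analysis.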